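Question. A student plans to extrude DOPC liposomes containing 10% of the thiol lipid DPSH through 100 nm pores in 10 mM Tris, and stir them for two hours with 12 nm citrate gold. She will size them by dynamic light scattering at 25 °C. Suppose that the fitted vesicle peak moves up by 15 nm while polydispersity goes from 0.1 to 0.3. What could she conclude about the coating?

Model answer. The plan relies on a bond that forms only on contact, between objects that both carry charge. When the charges have the same sign and there is little salt to screen them, the partners turn away before they touch, however strong the bond would be.

Here citrate makes the gold negative, and the phosphate of DPSH brings the vesicles to about −35 mV. The gold should therefore remain free. A mixture of two sizes explains the higher polydispersity, and the fitted peak can move by 15 nm without binding, so she would be wrong to report a coating.

Thiols alone do not reliably attach citrate gold, and she should first make the vesicles positive. She can use DOPC, DOTAP and DPSH at 65:25:10 by mass, adding 100 µL at 3 mg/mL to 220 µL of stirring colloid (about 1 mM gold atoms). After two hours, she should look for a Z-average 15–45 nm above that of bare vesicles, polydispersity near 0.2 or below, and no separate gold or aggregate peak.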